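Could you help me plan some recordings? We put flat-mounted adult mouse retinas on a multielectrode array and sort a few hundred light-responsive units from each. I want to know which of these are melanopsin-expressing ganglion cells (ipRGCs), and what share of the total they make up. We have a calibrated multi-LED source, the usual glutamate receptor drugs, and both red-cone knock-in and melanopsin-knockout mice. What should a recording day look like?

A quick count of units that respond under synaptic blockade could miss about two thirds of your putative ipRGCs. Weak melanopsin currents probably boost synaptically driven firing without producing spikes alone. You therefore need a second, drug-free test, and should accept cells passing either.

1. Design melanopsin-high and melanopsin-low spectra matched for both cone opsins, which is easier in your knock-ins. Even the low spectrum must transiently saturate rods.
2. Dark-adapt for 90 minutes. Before any drugs, interleave ten 10 s steps of each spectrum, separated by 80 s of darkness.
3. Measure firing in the first 0.5 s, the last 5 s and the 10 s after offset. Pass units whose late or post-step firing is greater for the high spectrum (t-test, p < 0.0025) without an equivalent onset increase. Widespread onset differences suggest poor matching or insufficient brightness.
4. Add 80 µM DNQX and 130 µM DL-AP4, and confirm that responses to 500 ms flashes vanish.
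5. Give ten 10 s steps of 460 nm light, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset until 15 s after offset, passing units whose peak exceeds the preceding 10 s baseline (p < 0.0025).
6. Combine the lists. Label blockade positives as probably M1-enriched, spectral-only units as putative non-M1, and the rest as having no detected melanopsin input.

Never make one test confirm the other. They find almost separate populations, probably because bright spectra push M1 cells into persistent firing or depolarization block.

Anatomy predicts about 5%, but reaching that does not validate individual cells. The spectral test cannot prove intrinsic photosensitivity, and M5 cells may escape both tests. Results are mixed across labs, so repeat everything in your knockouts, matching spectra to their cones. Roughly a third of positives could be false, so tighten thresholds if purity matters most.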